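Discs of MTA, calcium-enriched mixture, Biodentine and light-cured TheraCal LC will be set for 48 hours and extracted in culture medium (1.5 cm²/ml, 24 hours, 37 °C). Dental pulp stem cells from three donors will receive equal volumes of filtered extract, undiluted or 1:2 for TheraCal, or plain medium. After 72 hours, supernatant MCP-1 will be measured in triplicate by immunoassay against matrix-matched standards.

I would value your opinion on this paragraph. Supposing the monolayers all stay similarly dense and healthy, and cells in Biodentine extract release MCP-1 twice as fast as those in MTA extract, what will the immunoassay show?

The immunoassay should show about twice the MCP-1 concentration in the Biodentine supernatants as in the MTA supernatants.

MCP-1 accumulates in the medium, so its concentration at 72 hours reflects the release rate per cell, the number of cells, the collection time and the volume. Time and volume are equal, cell numbers are similar, and the cements contribute no MCP-1 of their own. Doubling the release rate therefore roughly doubles the final concentration. Losing a similar fraction to degradation or uptake in both groups would leave that ratio intact.

With cement extracts, it is natural to wonder whether a lower reading just means that one material killed more cells. To produce a twofold difference that way, MTA would have to leave roughly half as many secreting cells over the incubation. These monolayers stay similarly dense and healthy, so viability does not explain the difference.

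The measurement is also sound. Matrix-matched standards account for effects of extract pH or calcium on antibody binding, so samples read within the standard curve should preserve the ratio. The 1:2 dilution applies only to TheraCal and has no bearing on this comparison.

Absolute concentrations may differ considerably among donors. Average the triplicate readings and calculate the Biodentine-to-MTA ratio within each donor, and you should obtain three values scattered around two.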